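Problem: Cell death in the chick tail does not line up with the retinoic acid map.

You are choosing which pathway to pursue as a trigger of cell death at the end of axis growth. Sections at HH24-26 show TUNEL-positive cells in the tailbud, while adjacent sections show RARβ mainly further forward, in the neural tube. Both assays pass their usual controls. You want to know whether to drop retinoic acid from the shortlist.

Likely cause: The map is missing activity. The late tailbud expresses Raldh2, has lost Cyp26a and signals through retinoic acid, yet expresses little RARβ. A positive control in the neural tube cannot expose this, because a gene's sensitivity varies between tissues.

Remedy: Keep the pathway on the shortlist and repeat the overlay with Crabp2. This target has DR1/DR2 response elements, unlike the DR5 element of RARβ, and does report tailbud activity. Score the mesoderm progenitors and the neural and notochord parts of the chordoneural hinge separately against TUNEL.

Check: The evidence for Crabp2 is qualitative, so verify it locally. Grow matched HH19-22 tailbud explants for 24 hours in vehicle, RAR and RXR antagonists (5 µM), or disulfiram (1-10 µM), and develop the stains side by side. Trust the domains that weaken under inhibition. A rise with added retinoic acid is insufficient, since it does not show what sustains normal expression.

Next decision: Overlap makes retinoic acid a plausible trigger. To test causation, ask whether blocking signalling also changes cell death.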